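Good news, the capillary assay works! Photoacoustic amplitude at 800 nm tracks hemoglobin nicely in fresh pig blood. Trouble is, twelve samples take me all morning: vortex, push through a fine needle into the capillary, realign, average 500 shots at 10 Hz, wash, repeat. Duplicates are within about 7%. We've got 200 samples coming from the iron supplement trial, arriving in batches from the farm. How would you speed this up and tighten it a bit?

I'd clamp one capillary permanently in place as a flow cell, since handling and realignment probably cost most of your time and precision. Attach tubing and draw samples through with a syringe at the outlet, skipping the fine needle. Flush with saline, clear with air, and discard the first three volumes of each sample.

Keep tubes on a rocker instead of vortexing, and read immediately, before cells settle. Rough handling or transport can burst cells, which may lower the signal at unchanged hemoglobin, so flag samples with red plasma. Try 100 shots normalized to pulse energy, and keep the bath temperature constant. Two or three minutes per sample is realistic.

Check duplicates on ten samples first. If they still scatter, fully lyse samples and standards alike to eliminate settling and uneven hemolysis, then recalibrate. Run a dye reference every ten samples to link batches, and check a few per batch, plus any flagged, against a hemoglobin analyzer.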